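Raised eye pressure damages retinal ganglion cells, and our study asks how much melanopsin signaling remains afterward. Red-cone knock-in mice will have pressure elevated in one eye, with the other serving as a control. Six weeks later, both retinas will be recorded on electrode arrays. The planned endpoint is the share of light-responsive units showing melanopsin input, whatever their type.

A quick count under synaptic blockers could declare melanopsin signaling preserved even after the weakly responding types had gone. That count probably reflects mainly M1 cells and covers only around a third of candidates in healthy retina.

Each recording will therefore begin without drugs. We will interleave two spectra that excite both cone opsins equally and transiently saturate rods, but differ for melanopsin (ten 10 s steps each, with 80 s of darkness between). A unit qualifies when the melanopsin-rich light increases its late or post-offset rate (t-test, p < 0.0025) with no equivalent gain at onset. We will then block synapses and test bright 10 s blue steps against baseline at the same threshold.

The endpoint is the number qualifying by either route, divided by all light-responsive units. Requiring both would lose most cells, partly because M1 cells probably fire persistently or enter depolarization block during the spectral steps.

Findings elsewhere are inconsistent, so check false positives in knockout retinas. We will also report each route separately, since synaptic damage could alter the drug-free result.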